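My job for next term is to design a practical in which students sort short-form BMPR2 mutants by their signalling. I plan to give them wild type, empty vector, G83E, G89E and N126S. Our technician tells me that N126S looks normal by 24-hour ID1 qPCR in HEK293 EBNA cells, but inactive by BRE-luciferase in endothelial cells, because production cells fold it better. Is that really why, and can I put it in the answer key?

Better folding is only a possibility. Those two results differ in assay as well as host, and the effects have not been separated. It could also be that high expression lets a partly active receptor saturate the early qPCR response, while the later, serum-starved reporter exposes it.

So I'll build the practical around a fair comparison. Each bench will transfect EBNA and 2H-11 endothelial cells at three receptor DNA doses, in triplicate, together with BRE-luciferase and β-galactosidase plasmids. Both lines get 48 hours in DMEM with 10% fetal bovine serum, then overnight starvation. Students will divide luciferase by β-galactosidase and work out (mutant − empty vector)/(wild type − empty vector) for each line and dose. G83E and G89E alone would teach false confidence, since they signal poorly in either host.

The key will give decision rules in place of a mechanism. If N126S passes only in EBNA cells, at every dose, students should trust the endothelial line. If less DNA or the shared protocol uncovers the defect in EBNA cells, they should recommend those conditions for classifying variants.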